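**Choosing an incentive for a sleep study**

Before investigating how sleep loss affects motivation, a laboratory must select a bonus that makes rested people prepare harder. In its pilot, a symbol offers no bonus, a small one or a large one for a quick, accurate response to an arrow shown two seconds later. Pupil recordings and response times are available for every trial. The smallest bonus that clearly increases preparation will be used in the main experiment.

The decision depends on how preparation is scored. Mean pupil size relative to a pre-cue baseline can make an effective bonus look useless. Effort appears to be recruited shortly before it is needed, and because the pupil responds slowly, traces may be rising at different rates while still at similar heights. The laboratory should therefore compare rates of dilation.

For each participant and bonus, average the cleaned traces and fit a line from about 700 ms before the arrow to 300 ms after it:

slope = Σ(t − mean t)(p − mean p) / Σ(t − mean t)²

Here p is pupil size and t is time in seconds. The fit can extend past onset because cognitive responses to the arrow take around 400 ms, although a possible light reflex calls for ending near 200 ms.

Select the smallest bonus that reliably steepens the slope relative to no bonus, preferably with faster responses too, since arousal also dilates pupils. These boundaries are provisional. Set the start from the pooled trace's final rise before comparing bonuses, verify that the choice survives modest window changes, and report size alongside.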